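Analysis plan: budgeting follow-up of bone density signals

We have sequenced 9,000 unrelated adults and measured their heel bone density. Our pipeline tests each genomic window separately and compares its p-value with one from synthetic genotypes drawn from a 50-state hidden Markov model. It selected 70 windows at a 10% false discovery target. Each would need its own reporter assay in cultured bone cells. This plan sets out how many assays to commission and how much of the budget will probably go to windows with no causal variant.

We will reselect windows with sequential regression knockoffs and validate generator and score together before budgeting. Seven false windows may be an underestimate. With marginal p-values, hidden Markov knockoffs can exceed the target for common and rare variants alike, even with 50 states. Sequential knockoffs hold it more reliably.

After clustering tightly linked variants, we will regress each dosage on correlated neighbors outside its cluster and their existing knockoffs, then add permuted residuals to the fitted values, building five sets jointly. All windows will receive ancestry-adjusted scores of −log10(p). A window's margin is its highest score minus the median of the others. We will select real winners at the smallest margin threshold where (1 + K)/(5 × max(1, R)) ≤ 0.10, with R real and K knockoff winners reaching that threshold.

We will then run hundreds of traits with known causal variants, simulated on our genotypes, through the pipeline and average the false fraction, scoring empty selections as zero. Only if the target holds will we budget for roughly one false window in ten.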